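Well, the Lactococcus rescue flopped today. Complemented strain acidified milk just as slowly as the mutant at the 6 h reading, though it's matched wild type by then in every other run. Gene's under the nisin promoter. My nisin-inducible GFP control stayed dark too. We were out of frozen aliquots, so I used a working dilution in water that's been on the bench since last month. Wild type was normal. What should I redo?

Redo the induction with fresh nisin. The old dilution has very likely lost its activity, since dilute nisin is unstable in water at room temperature and sticks to the tube. That explains both the dark GFP control and the failed rescue, while the normal wild type says the milk and incubation were fine. There's no reason to rebuild the strain.

1. Make a new stock from powder in 0.05% acetic acid. Check whether your protocol means powder weight or active nisin, because the common preparation is only 2.5% nisin, so 1 mg/mL of powder gives 25 µg/mL active. Freeze single-use aliquots at -20 °C in low-binding tubes, and dilute in the same acid on the day.
2. Start fresh overnights of the wild type, mutant, complemented strain and GFP control, with selection for the plasmids.
3. Test the stock on the GFP control. Split a culture at an OD600 of about 0.4 and give it fresh nisin, the old dilution or nothing, then read after two to three hours. Washing the cells in PBS and giving them some air helps, as GFP needs oxygen to mature and dims in acid. Signal with only the fresh nisin confirms the cause.
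4. Repeat the milk assay with all three strains at your usual dose (typically 1 to 10 ng/mL), plus an uninduced complemented culture and uninoculated milk. Keep the inoculum and induction timing as before, and read pH at 0, 2, 4 and 6 h. You can run this alongside the GFP test to save a day.

If GFP stays dark with fresh nisin, recheck the dilution arithmetic, then try another lot of powder over a range of 0.1 to 10 ng/mL. If GFP lights up but rescue still fails, restreak the complemented strain from the freezer and check its plasmid.

Record today's run as a failed induction, with the dark control as your reason for excluding it. Your earlier results still stand.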